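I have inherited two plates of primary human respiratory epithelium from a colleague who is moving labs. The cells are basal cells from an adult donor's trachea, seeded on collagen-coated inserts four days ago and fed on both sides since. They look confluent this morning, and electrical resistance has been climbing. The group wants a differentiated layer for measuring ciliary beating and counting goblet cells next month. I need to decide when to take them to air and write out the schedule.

Most people would lift as soon as the layer closes, and that is my inclination too. The case that makes me pause is primary fetal alveolar epithelium in small-molecule medium. There, HTII-280+ type II cells accumulate after confluence and do better submerged, so the cultures need seven to fourteen days under liquid before lifting.

My cells are tracheal basal cells. There is no type II population to wait for, and the progenitors I need already cover the membrane. Air promotes their differentiation, whereas prolonged submersion tends to suppress ciliation. I will lift at confluence as usual.

1. Today I will inspect every insert, including the edges, and record its resistance. I will subtract the blank insert reading and multiply by membrane area. Any insert with holes can stay submerged until it closes.
2. For the intact inserts, I will aspirate both chambers and add airway differentiation medium to the lower one only, at the manufacturer's recommended volume. This is day 0 in air.
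3. Over the next few days, I will remove any medium that seeps onto the surface and set aside inserts that keep flooding.
4. I will replace the basal medium every two to three days. Once mucus appears, I will rinse the surface gently with warm buffered saline about once a week.
5. Each week I will check resistance and look for moving cilia, which I expect in roughly two to three weeks.
6. At about four weeks, I will wash off the mucus, let the cultures settle, and record high-speed video at a controlled 37 °C, since beat frequency depends on temperature.
7. I will then fix the inserts and stain for acetylated tubulin, MUC5AC, and nuclei. The goblet cell percentage will be 100 × MUC5AC+ cells / total nuclei, counted across several fields per insert.

The confluent inserts can go to air this afternoon.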